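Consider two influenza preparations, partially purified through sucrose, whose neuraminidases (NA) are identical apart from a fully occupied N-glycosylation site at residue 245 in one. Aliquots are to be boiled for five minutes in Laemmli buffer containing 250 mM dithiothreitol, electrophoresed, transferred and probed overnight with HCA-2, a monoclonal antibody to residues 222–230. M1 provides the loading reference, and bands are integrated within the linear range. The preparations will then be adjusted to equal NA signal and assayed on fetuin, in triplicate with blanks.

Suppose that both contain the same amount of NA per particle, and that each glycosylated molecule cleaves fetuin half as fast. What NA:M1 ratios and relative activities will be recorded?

Your normalisation depends on HCA-2 giving the same signal per molecule for both proteins, so the first thing to consider is whether the glycan hides its epitope. In folded NA, residue 245 and residues 222–230 lie near the active site, where a bulky glycan could plausibly obstruct an antibody. That error wouldn't cancel against M1. If it halved the signal, you would add twice as much glycosylated virus and record equal activities, erasing the real difference.

However, your antibody meets NA that has been boiled in SDS with 250 mM dithiothreitol. This destroys the fold and reduces the disulphides that hold those regions together. The linear epitope is identical in both proteins, and the glycan is attached fifteen residues beyond its end, on an unfolded chain. Extensive refolding on the membrane is unlikely, and overnight incubation makes modest differences in binding rate less important. Shielding could matter in an assay on intact virions, but anything approaching twofold is improbable on this blot.

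The other difference is that the glycan adds roughly 2–3 kDa and may broaden the band. That would mislead a peak-height measurement, but you are integrating within the linear range, and such a small size change should barely affect transfer. Just let the integration box cover the whole shifted band.

You should record essentially equal NA:M1 ratios, about 1.0 for the glycosylated preparation relative to the other, with its NA running slightly higher on the gel. Matching NA signal will therefore match the number of NA molecules. Under initial-rate conditions, the glycosylated preparation will show about 50% of the other's activity on fetuin, correctly reflecting its slower cleavage per molecule.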